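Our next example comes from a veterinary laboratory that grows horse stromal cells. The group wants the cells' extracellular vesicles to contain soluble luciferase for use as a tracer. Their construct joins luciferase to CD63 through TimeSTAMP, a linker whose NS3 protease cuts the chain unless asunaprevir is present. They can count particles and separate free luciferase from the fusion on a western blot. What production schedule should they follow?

Most of you will propose adding the drug while the vesicles load and removing it afterward. Unfortunately, the switch does not come back on. Purified vesicles keep their cargo tethered through days of incubation. Trapped drug could contribute, but that is unproven, and cleavage also stalls in vesicles that never met the drug.

So grow the cells without asunaprevir. Won't the luciferase fall off too soon? Some will, but the reaction seems slow enough for part of the fusion to reach vesicles first. Collect about two days after transfection, purify, and regard the cleaved fraction as final.

Then load equal particle numbers on your gel, alongside cell lysates. Include unanchored luciferase and an uncleaved reference made in 3 µM drug. Free signal divided by free plus fused signal describes cleavage, while free signal per particle decides which preparation to use. For more cargo, try the DnaB mini-intein with C1A and S155D.

We are extrapolating from Cre in human cells, so this group should also blot a sample before and after a day at 37 °C.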